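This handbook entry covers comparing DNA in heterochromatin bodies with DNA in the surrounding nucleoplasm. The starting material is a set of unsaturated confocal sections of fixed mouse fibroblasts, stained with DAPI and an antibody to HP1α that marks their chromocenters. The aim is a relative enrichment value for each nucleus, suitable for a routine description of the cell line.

Most people would measure DAPI directly, and that works here.

1. Confirm the material. Tetrahymena Pdd1p bodies need an anti-DNA antibody because DAPI makes their probable enrichment resemble depletion. These are mouse chromocenters, which stain brightly, so the existing images suffice.
2. Outline chromocenters using HP1α, keeping selection independent of the measured signal.
3. Sample nucleoplasm outside nucleoli, whose low DNA content would depress the reference.
4. Subtract background from both DAPI means and divide chromocenter by nucleoplasm. Report relative staining, because brightness is not an absolute concentration.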